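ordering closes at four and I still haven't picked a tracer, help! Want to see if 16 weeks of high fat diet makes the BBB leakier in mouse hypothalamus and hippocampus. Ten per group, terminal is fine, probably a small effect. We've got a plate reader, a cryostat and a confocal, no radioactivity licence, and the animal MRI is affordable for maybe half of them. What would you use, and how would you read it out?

Order sodium fluorescein and read it on the plate reader. At 376 Da it can reveal subtle leaks that Evans blue or large dextrans miss. Skip MRI, as five per group is too few.

1. Give about 100 mg/kg intravenously and circulate for exactly 15 minutes, alternating diet groups.
2. Collect cardiac blood, then perfuse with cold PBS until the outflow is clear.
3. Dissect and weigh both regions, removing the median eminence and choroid plexus, which are naturally leaky.
4. Homogenise, precipitate with TCA, spin, and bring the supernatant to pH 8.5 to 9 with borate, since acid quenches fluorescein. Treat diluted plasma identically.
5. Read at about 485/525 nm against standards in uninjected brain extract.
6. Report brain to plasma ratios, because obese mice dosed by weight get different exposure.

Try two spare mice and an uninjected blank first, to check that such small samples read above background. Ten per group only reliably detects about 1.3 standard deviations, so choose one primary region.

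If you mainly care about the arcuate nucleus, order lysine-fixable 3 kDa tetramethylrhodamine dextran instead, since homogenising would dilute a local leak. Drop-fix, cryosection, stain for CD31 and measure extravascular signal by confocal against distance from the median eminence.

Otherwise, today's order is fluorescein sodium salt, TCA, borate buffer and black plates.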